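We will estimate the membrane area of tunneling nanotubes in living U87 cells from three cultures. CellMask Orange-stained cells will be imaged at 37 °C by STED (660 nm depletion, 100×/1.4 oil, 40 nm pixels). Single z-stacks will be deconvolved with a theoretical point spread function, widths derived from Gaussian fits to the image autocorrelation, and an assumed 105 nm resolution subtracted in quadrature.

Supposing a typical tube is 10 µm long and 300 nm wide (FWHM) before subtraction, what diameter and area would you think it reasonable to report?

Let's do the arithmetic first, taking 300 nm as the tube's width after the usual √2 conversion from the autocorrelation width. Subtracting in quadrature gives √(300² − 105²), or about 281 nm. A cylinder 10 µm long then has an area of π × 0.281 × 10, or 8.8 µm².

How much rests on the assumed resolution? Deconvolution has already removed some blur, so we may be correcting twice. But subtracting nothing gives 300 nm, and even a true resolution of 150 nm gives 260 nm. The tube is wide enough that this moves us only about 7% either way.

Next, the dye labels a hollow shell, whose profile is not Gaussian. A uniformly labelled cylinder seen in projection has a standard deviation of its radius divided by √2, giving a Gaussian-equivalent FWHM of about 0.83 diameters. Depending on the fit and optical sectioning, we could therefore underestimate the diameter by roughly 10–20%. That limits our precision without changing the scale.

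Finally, living tubes move. Sideways fluctuations of roughly 30 nm RMS would add about 70 nm in quadrature, inflating our result by only about 10 nm. Motion large enough to dominate should show as ragged or displaced scan lines.

We would report an effective diameter of about 280 nm and a membrane area of about 9 µm² per tube, stating that these are FWHM-based estimates for a cylinder, with a rough systematic uncertainty of 20%.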